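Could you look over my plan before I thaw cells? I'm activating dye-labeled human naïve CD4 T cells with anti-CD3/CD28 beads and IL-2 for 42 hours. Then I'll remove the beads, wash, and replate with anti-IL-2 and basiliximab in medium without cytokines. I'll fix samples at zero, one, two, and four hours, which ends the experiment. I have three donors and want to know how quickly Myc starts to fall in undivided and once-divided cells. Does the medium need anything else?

Your medium is fine as it stands. Blockade without cytokines causes trouble when you follow these cells for several days to find where division plateaus. Deprived cells die over that period, leaving too few for a dependable late estimate, and that is when adding IL-2 with the antibodies helps. Your last sample is fixed at four hours, before deprivation should cost you an appreciable number of cells, so go ahead with the antibodies alone.

1. Remove the beads and wash twice, keeping handling times equal across donors.
2. Resuspend in warm medium that already contains both antibodies, and take the zero sample immediately.
3. At each time, apply a fixable viability dye and fix promptly, because Myc turns over quickly.
4. Permeabilize and stain each donor's samples together, including a control for background staining.
5. Gate live single cells, separate the generations by dye intensity, and subtract background from each median Myc signal.

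Plot each value as a fraction of that generation's starting signal, and compare the declines within each donor.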